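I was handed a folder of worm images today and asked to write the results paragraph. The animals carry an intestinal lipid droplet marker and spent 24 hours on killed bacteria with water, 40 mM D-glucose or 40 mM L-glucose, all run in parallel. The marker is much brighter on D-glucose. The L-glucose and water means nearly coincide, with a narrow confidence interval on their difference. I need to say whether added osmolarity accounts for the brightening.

L-glucose carries the same osmotic load as D-glucose, but it also shares its reactivity and can sometimes mimic its effects. That matters when both sugars move a readout, because I would then need equimolar sorbitol to distinguish osmolarity from shared glucose activity.

Here, L-glucose sits tightly on the water baseline, so I have no shared response to explain. The same amount of solute left this marker unchanged, and the ordinary reading holds. I will report D-glucose minus L-glucose with its confidence interval and write that osmolarity alone is unlikely to explain the brightening.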